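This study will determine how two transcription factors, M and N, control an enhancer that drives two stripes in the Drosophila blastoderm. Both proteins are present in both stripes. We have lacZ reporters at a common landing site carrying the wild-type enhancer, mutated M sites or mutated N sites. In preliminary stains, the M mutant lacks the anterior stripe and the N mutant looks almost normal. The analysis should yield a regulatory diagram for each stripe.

Conventional analysis compares each mutant with wild type and equates lost expression with lost activation. It would misclassify both factors if M prevents N from repressing. We will therefore assign no roles before testing an MN double mutant for return of the anterior stripe.

All four lines will be stained together, and each stripe peak will be normalized to a co-stained reference. We define D1 as N mutant minus wild type and D2 as double mutant minus M mutant.

A clearly positive D2 with a negligible or slightly negative D1 will indicate counter-repression, without excluding additional activation by M. Positive values for both will indicate ordinary repression. Absent rescue, M will be a provisional activator.

To assess directness, we will misexpress N ventrally in each line and compare exposed-minus-unexposed peaks with controls by rank test, using about 20 embryos per group. Repression persisting without N sites will be considered probably indirect.

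Mutations will be checked for overlapping sites, especially if a rescued stripe broadens. Conclusions will refer to sequences pending independent identification of the proteins.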